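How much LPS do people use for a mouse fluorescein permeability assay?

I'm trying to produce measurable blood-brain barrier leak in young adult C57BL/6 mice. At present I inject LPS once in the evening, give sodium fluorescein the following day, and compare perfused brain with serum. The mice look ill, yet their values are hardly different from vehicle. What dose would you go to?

I would use a modest dose twice. With one injection, you can go straight from too little leak (around 3 mg/kg) to losing mice (around 5 mg/kg) without finding anything usable between. Give 2 mg/kg i.p. at ZT13, meaning an hour after lights-off on a 12:12 cycle, repeat it the next evening, and run your fluorescein assay 24 hours after that. Leak should be consistent and deaths rare. The evidence is thin, mainly from young males, and other labs' results are mixed, so check survival and separation from vehicle in a handful of animals first.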